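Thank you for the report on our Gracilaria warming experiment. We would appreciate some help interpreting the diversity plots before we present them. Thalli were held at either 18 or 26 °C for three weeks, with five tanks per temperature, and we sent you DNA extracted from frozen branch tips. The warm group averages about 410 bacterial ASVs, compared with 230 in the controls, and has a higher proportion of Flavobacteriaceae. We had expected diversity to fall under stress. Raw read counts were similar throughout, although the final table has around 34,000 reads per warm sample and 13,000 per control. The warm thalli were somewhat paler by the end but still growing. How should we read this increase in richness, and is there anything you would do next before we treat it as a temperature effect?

I would not yet present this as a temperature effect, because the warm samples have about 2.6 times as many usable reads, and deeper sampling detects more rare ASVs. The increase may be real, but it needs comparing at equal depth.

Since raw counts were similar, the controls lost more reads during processing. The likeliest reason is removal of Gracilaria chloroplast and mitochondrial sequences. The paler, warm thalli may have had less plastid DNA, more bacteria, or both, leaving a larger bacterial share.

I would make these checks, all with the existing data:

- Compare read losses at each processing step. A gap at organelle removal would confirm the host explanation, whereas one at quality filtering, merging or chimera removal suggests a technical difference.

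- Repeatedly rarefy to a common depth, perhaps 10,000 reads if your smallest sample allows, and recalculate richness. Inspect the rarefaction curves and Shannon diversity, which is less sensitive to depth.

- Use tanks as the replicates, giving five per temperature, and average any tips from the same tank. Also check that the groups were not extracted in separate batches.

If the gap persists and the curves level off, you can reasonably report higher richness under warming. Stress does not always reduce diversity, as weakened host defences or leaking tissue can admit more colonists. If the gap disappears, report no detectable richness difference. Should the control curves still be climbing steeply, deeper sequencing would help.

The Flavobacteriaceae result is less sensitive to depth, provided proportions were calculated after organelle removal. Many degrade algal polysaccharides, so their rise fits a change in host condition, but does not establish disease or greater absolute numbers. Paling can also reflect nitrogen depletion during faster growth, so check any growth and nutrient records.

For the presentation, I would show rarefied richness with one point per tank, beside the rarefaction curves. Until then, describe the difference as preliminary and confounded with read depth.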